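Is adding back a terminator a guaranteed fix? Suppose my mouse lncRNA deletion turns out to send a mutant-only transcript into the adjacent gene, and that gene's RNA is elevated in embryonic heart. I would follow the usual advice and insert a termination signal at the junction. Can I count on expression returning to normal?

No, it's simply the first experiment to try. The increase could also come from losing a DNA element or the lncRNA's local action.

Orient the terminator to stop the incoming transcript. Then compare stranded coverage over the whole region in matched wild-type, deletion and terminator hearts, since gene counts won't show whether termination worked. If extension and increase both disappear, that supports readthrough. If only the extension disappears, pursue the alternatives. If the extension persists, improve the terminator. Until then, report the elevation as an effect of your deletion allele.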